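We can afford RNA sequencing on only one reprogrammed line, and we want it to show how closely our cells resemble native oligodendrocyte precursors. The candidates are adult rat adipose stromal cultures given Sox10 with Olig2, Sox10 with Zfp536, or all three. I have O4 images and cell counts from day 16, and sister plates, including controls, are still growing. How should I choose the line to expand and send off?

Best answer: Most people would expand the fastest-growing culture with the most O4. However, Sox10 produces both growth and O4 without full conversion, so you could spend your budget sequencing partly changed stromal cells. Day 16 is also too soon, since converted cells only start appearing at three to four weeks.

Choose using the sister plates at about four and six weeks. Stain nuclei and myelin-associated glycoprotein (MAG), setting the cutoff from vector-only wells. Across whole wells, calculate 100 × MAG-positive cells with small somata and branched processes / intact nuclei. Compare each candidate with Sox10 alone, and confirm that neither control is widely positive, since this approach comes from one laboratory.

MAG is useful because it switches on early in this conversion and the starting cells lack it. They already express CNPase, O1 and some MBP and MOG, so finding those in your sequencing would prove little.

Before submitting the winner, check endogenous Olig2 with untranslated-region primers, and check myelin protein zero and periaxin, because Schwann cells also make MAG.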